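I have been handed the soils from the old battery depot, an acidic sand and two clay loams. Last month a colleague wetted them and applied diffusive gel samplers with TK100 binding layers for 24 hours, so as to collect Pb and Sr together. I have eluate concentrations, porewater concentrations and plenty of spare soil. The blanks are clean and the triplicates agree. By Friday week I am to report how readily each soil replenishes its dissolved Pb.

My first thought is to divide the sampler concentration by the porewater concentration. But that ratio, R, describes native resupply only if the sampler does nothing except remove metal. TK100 releases protons as it binds cations, which can apparently free sorbed Pb. My values could be roughly three to ten times too high, probably worst in the poorly buffered sand. Every replicate would share that bias.

So I need to deploy Chelex on the spare soil, with fresh TK100 samplers under identical conditions. For each, I will calculate bound mass as M = ce(Vlayer + Veluate)/fe, using the eluate concentration, both volumes and the recovery for that resin and fraction. Then cDGT = MΔg/(DAt), with diffusion layer thickness Δg, diffusion coefficient D, window area A and time t, and R = cDGT/csolution.

I will judge resupply from Chelex, reading about 0.2 as limited. Meanwhile, the existing Pb values are upper bounds, and no single factor will correct them. TK100 remains my choice for Sr. Acidification is still an inferred cause, so I will also compare pH at the sampler face with bulk pH.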